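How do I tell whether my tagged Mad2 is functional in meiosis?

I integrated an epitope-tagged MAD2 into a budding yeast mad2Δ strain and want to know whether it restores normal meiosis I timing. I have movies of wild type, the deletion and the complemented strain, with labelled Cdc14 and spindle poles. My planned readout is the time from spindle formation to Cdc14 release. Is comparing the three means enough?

Without Mad2, meiotic yeast frequently release Cdc14 before their kinetochores split at metaphase I. Release therefore cannot date anaphase in your deletion control, and it may fail in the tagged strain too if the tag impairs function. That would distort your estimate of rescue.

Use Rec8-GFP with Mtw1-tdTomato in all three backgrounds. Call anaphase I as soon as most Rec8 drops abruptly and stays low, even though some remains around centromeres. Check that call against poleward movement in each background, then apply one criterion throughout.

Next, test rescue of two intervals. The first runs from kinetochore reclustering to splitting, and the deletion lengthens it. The second runs from splitting to Rec8 loss, and the deletion shortens it. A fully functional protein should restore both. Their sum could look nearly normal while both are wrong, and starting at spindle formation may miss the first defect.

If you also follow Cdc14 alongside kinetochores in companion strains, record release as its own event and retain cells that release before splitting.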